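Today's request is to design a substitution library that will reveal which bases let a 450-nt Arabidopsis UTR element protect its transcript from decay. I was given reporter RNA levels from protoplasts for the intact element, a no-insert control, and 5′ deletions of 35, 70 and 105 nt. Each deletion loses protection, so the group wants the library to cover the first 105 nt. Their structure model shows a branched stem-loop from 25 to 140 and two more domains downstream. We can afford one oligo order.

An active deletion shows that the missing sequence is dispensable in that context, but an inactive one is ambiguous. Each of these cuts leaves a piece of the stem-loop, which might pair with a core farther downstream and disable it. Three failures could have that one cause, and I could spend our whole order on unnecessary sequence. The library has to wait for these steps.

1. I will check the structure model, probing if necessary. If it is unreliable, I will cut every 20–25 nt across the element.

2. Otherwise, I will remove the whole stem-loop with deletions of 140, 147 and 155 nt, and add cuts past the next domain. These constructs matter most.

3. I will score each as (construct − no insert)/(intact − no insert), taking the cutoff from control scatter.

4. The shortest reproducibly active construct, preferably with active neighbors, will define the boundary even though longer ones failed. I can stop once deeper cuts, including loss of another whole domain, remain inactive.

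5. I will map the 3′ end likewise and combine both trims, since the ends could be redundant. Inhibiting the relevant decay pathway should raise unprotected RNA while leaving RNA with the core unchanged.

6. Only then will I design substitutions, within that core. I will compare any internal deletions with equal-length scrambles and with length restored at either end. Rescue would suggest a length or spacing requirement.

7. I will test the core and intact element at a second position, keeping flanking sequence if the library has to move there.

I cannot say how likely recovery is. It is sparsely documented, and junctions or spacing could explain it as well as misfolding. If the deeper cuts all fail, the group's boundary stands and the 5′ region belongs in the library.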